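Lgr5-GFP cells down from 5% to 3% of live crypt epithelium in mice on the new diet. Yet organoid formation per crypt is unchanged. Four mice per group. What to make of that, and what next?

My best bet is that stem cell function is preserved, and the drop may not be real. With four mice per group, 5% versus 3% could be noise, especially as the usual Lgr5-EGFP-IRES-CreERT2 reporter is mosaic. Plot each mouse and check GFP intensity, since dimmer cells slip out of the gate. Expanding progenitors could also dilute the percentage.

A real loss remains possible, because crypts with fewer stem cells still form organoids in rich medium.

Next, count Olfm4-positive cells per crypt in matched small intestinal segments (Lgr5 in situ for colon), alongside Ki67. Unchanged counts would point to noise, reporter expression or dilution. If they fall, repeat with about eight mice per group, plate equal numbers of sorted GFP-high cells, and consider testing regeneration after irradiation.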